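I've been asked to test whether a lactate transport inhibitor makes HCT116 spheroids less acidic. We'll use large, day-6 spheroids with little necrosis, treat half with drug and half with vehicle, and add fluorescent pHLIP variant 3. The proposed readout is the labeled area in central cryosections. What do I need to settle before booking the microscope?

Total labeled area would count the nonspecific rim as acid. In vehicle spheroids I should expect that moderate rim, a dip at 50-100 µm, then a much brighter core.

Each arm therefore needs separate spheroids given K-pHLIP, the non-inserting control. I'll apply each peptide at 2 µM for 24 hours, keep gain and exposure fixed, and plot intensity against depth. If the drug shrinks or kills spheroids, the profile may differ, so I'll record diameter and stain dead cells. Then I'll compare the arms using only viable area labeled by pHLIP alone.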